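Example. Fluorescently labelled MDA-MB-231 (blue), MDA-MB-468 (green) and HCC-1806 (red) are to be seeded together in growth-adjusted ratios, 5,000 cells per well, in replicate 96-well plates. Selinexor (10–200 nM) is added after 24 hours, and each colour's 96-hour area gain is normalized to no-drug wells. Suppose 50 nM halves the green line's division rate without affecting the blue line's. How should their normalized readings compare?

Let's follow a green cell from seeding to the final number. It attaches, meets selinexor a day later, and produces daughters that inherit its label. Their footprints become green area. We subtract the starting area, then divide that gain by the green gain in no-drug wells.

Could carrying a fluorescent protein or sharing a well change its growth? Yes, but the no-drug wells contain the same labelled lines in the same mixture, so we are already comparing against that altered baseline. A modest shift changes how many doublings fit into the assay, and hence the exact ratio. To erase the contrast, it would have to nearly stop growth, which is unlikely in these vigorous lines.

Next, could we lose daughters between division and imaging? Crowding could hide some, and starting from 5,000 cells we may approach confluence late in the run. That would trim the control gain and let blue take some space that green leaves free. Drug-slowed cells might also spread more, but they would need roughly to double their footprint to conceal the lost divisions. These effects are more likely to narrow the gap a little than to close it.

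Now we do the arithmetic, remembering that growth compounds and the starting area is subtracted. If green doubles roughly every 48 hours, its control area goes from 1 to 4 in 96 hours, a gain of 3. At half the rate it goes from 1 to 2, a gain of 1, giving one third. With three control doublings, we would get 1.83 divided by 7, or about 0.26.

So at 50 nM we expect green to read clearly below blue. Blue should stay near 1, perhaps slightly above, and green should be roughly 0.25 to 0.35, depending on its untreated doubling time, or somewhat higher if the controls become crowded.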